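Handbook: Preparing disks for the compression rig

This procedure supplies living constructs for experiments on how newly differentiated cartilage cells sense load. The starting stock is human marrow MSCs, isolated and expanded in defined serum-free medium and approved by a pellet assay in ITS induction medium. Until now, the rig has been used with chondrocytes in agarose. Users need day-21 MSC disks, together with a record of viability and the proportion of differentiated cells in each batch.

Supplement every induction feed with 5% defined expansion medium, normally SPE-IV. Plain pellet medium can let these MSCs die in agarose by day 10, long before loading begins. Passing the pellet assay does not rule this out, and neither does the rig's history with chondrocytes.

1. Add 5% SPE-IV to high-glucose DMEM along with 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2, all as final concentrations. The SPE-IV sustains the cells without preventing chondrogenesis. How it does so is unknown, so ITS+ is not an approved alternative.
2. Mold 100 µL disks from 2% low-melting agarose holding 9 million first-passage cells/mL, and keep them in 24-well plates. Make extras, because the quality checks consume disks.
3. Feed daily for the first three days and every two to four days thereafter. Use supplemented medium up to day 21, since earlier withdrawal has not been validated.
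4. Maintain a few disks without the supplement, and compare live/dead staining of undigested gels at around day 10. This check matters because the 5% figure rests on limited evidence from one group. For another expansion medium, titrate around 5% and assess differentiation as well as survival.
5. Digest sample disks on day 21, each in 500 µL of agarase at 100 U/mL for one hour at 37°C, and add a fixable viability dye. Roughly half the freed cells may be dead, possibly from processing, so exclude them and record batch viability from undigested gels.
6. Label surface integrin α10, fix, permeabilize and label procollagen IIB for cytometry. Record conversion from IIB, because α10 misses many converted cells and collagen II may not yet have left the cells.
7. Validate any other gel, species or tissue source separately. Adipose, dental pulp and Wharton's jelly MSCs may not differentiate even as pellets under these conditions.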